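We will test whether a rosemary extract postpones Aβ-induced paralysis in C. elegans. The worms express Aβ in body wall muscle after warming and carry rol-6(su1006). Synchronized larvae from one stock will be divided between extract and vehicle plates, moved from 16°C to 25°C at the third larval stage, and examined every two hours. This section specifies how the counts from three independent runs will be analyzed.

The Roller marker is present on both extract and vehicle plates, because all the animals come from one strain. Rollers paralyze later than intestinal GFP strains with the same Aβ construct, which can imitate protection when the groups carry different markers. No such difference exists here, so the standard analysis applies and no additional reference strain is needed. We will plot the proportion not paralyzed, determine the time to 50% paralysis, and subtract the vehicle value from the extract value within each run. A consistently positive difference will be reported as a delay due to the extract.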